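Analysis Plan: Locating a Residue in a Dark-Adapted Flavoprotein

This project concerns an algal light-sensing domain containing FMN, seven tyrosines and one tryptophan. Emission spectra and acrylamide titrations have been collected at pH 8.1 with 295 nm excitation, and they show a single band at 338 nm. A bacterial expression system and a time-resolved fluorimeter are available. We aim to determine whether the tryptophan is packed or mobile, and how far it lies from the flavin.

Light at 295 nm excites ionized tyrosine as well as tryptophan. The ionized fraction, 1/(1 + 10^(pKa − pH)), is roughly half in our buffer if the protein lowers a pKa to 8. Tyrosinate emission at 340-345 nm would survive blank subtraction and distort both peak and quenching slope, so neither will be interpreted before step 1.

1. We will measure a tryptophan-free variant at matched concentration, pH and settings. Evidence on the size of this interference is limited, so this control decides the route. If emission is negligible, we will analyse the native tryptophan and skip to step 5.
2. Otherwise, we will titrate the variant's 295 nm absorbance alongside free tyrosine and fit each pKa. A rise near pH 8 will support tyrosinate once impurities, unfolding and flavin changes are excluded. Subtraction of the variant's spectrum will count as approximate.
3. We will grow a tryptophan auxotroph, wash it, starve it for about 30 minutes and supply 7-azatryptophan before induction.
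4. We will excite at 310 nm and detect near 380 nm. Unlabelled protein must give no band, and labelled protein must retain its light response and recovery kinetics.
5. Anisotropy decay will be fitted to r(t) = r₀exp(−t/θ). A correlation time θ near 1 ns will indicate mobility, which supports exposure without establishing it. A value matching whole-protein tumbling will indicate a fixed residue.
6. Donor lifetimes with flavin (τDA) and without it (τD) will give E = 1 − τDA/τD and the distance R = R₀(1/E − 1)^(1/6), using the half-transfer distance R₀ for the actual donor. Because flavin removal may alter structure, we will cross-check against enhanced flavin emission.
7. For a fixed residue, we will report a distance range. The usual orientation factor of 2/3 assumes free rotation, and a value of 0.02 would roughly halve the estimate.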